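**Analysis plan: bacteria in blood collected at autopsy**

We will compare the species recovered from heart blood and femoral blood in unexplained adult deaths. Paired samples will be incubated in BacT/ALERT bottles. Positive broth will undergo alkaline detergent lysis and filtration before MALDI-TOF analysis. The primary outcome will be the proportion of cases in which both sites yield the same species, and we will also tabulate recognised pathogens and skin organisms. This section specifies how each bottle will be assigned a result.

The usual first choice would be to accept direct matches and exclude unmatched bottles as random technical failures. We will not do so, because failure depends on species. In blood cultures processed with Brij 97/CAPS, filtration and Vitek MS, most species identify well, but *Cutibacterium acnes* goes unidentified even with formic acid. *Neisseria meningitidis* is often missed in seeded bottles. Both are identified from colonies. Similar losses here would selectively remove a common skin organism and an important cause of sudden death. For autopsy blood, we assume neither success nor failure.

1. **Plating.** Staff will subculture untreated broth from every positive bottle when direct processing begins. Media will include chocolate agar and anaerobic plates. Suspected meningococci will be handled in a biosafety cabinet.
2. **Initial coding.** Direct identifications will be recorded as obtained. Bottles without one will be coded as unresolved, and never as negative or as containing a species outside the database.
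3. **Resolution.** Colonies from unresolved bottles will be read with the same instrument and database. We will allow an additional 18–48 hours, extending anaerobic incubation for slow-growing *C. acnes*. This should resolve most failures, whatever caused them.
4. **Local comparison.** Results for these two species differ between laboratories. We will seed each into a few bottles containing blood and compare direct with colony identification. We expect correct names from colonies. Wherever only colonies give the right answer, they will be the designated source for that species.
5. **Reporting.** The dataset will retain the route by which each name was obtained. Bottles still unnamed after subculture will appear as a separate category of positive culture.

Agreement between heart and femoral blood will be calculated from the combined direct and colony identifications, and each case will remain open until its unresolved bottles have had their plates read.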